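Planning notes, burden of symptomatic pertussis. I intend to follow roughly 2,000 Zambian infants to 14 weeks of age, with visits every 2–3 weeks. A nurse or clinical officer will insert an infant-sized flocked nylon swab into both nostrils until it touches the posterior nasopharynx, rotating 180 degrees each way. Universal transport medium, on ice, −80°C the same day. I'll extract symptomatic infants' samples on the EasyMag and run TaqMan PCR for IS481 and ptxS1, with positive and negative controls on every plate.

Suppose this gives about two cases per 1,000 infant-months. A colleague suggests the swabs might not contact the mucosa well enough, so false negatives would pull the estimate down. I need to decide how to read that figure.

Read the figure as a reasonable estimate of PCR-confirmed symptomatic pertussis in these infants, about two cases per 1,000 infant-months. Poor swab contact is unlikely to change that conclusion.

Bordetella pertussis attaches to ciliated respiratory epithelium, and the posterior nasopharynx is the right place to sample it. Clinical staff will advance a flocked swab until it touches, then rotate it, on both sides. Infants generally carry high bacterial loads, visits every 2–3 weeks should catch most illnesses while PCR is still sensitive, and IS481 is present in many copies per bacterium, so even a modest sample usually suffices.

For scale, 2,000 infants followed for about three months give roughly 6,000 infant-months and 12 cases. The 95% interval on that count is roughly 1.0–3.5 per 1,000 infant-months. Even if swabbing missed one case in ten, the corrected rate would be only about 2.2. It would have to miss around half to push the truth beyond that interval, which is implausible with this technique.

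Keep the collection protocol and report the rate with its interval.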